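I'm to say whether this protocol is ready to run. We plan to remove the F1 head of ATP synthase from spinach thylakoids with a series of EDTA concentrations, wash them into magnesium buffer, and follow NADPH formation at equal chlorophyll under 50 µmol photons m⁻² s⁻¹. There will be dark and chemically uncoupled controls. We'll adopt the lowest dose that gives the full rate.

We're judging an extraction by the activity left afterwards. Extractions can carry off other loosely attached parts, and if those contribute to the rate, the benefit looks too small. With cyanobacterial thylakoids, EDTA removes the phycobilisome antennae along with F1. In dim light, that cancels much of the uncoupling gain and produces a false plateau, so the antennae have to be added back before rates are compared.

That requires antennae perched on the membrane surface, though, and our membranes come from spinach. Plants have no phycobilisomes. Their light-harvesting complexes are embedded in the membrane and stay there through an EDTA wash. I have no antennae to add back, so I'll approve the series at matched chlorophyll and with the controls already listed, provided the assay buffer has the usual added ferredoxin and ferredoxin-NADP⁺ reductase, since washing can remove both.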